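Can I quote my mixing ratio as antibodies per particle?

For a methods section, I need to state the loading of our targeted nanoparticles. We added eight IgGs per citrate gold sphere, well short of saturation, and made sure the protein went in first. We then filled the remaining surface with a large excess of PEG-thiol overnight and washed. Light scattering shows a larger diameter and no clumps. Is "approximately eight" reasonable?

Your IgG was only adsorbed when the PEG-thiol arrived. Going first and leaving room does not protect it: thiol probably displaces protein, potentially leaving none detectable. PEG itself could explain the larger diameter.

Couple the antibody to 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate beforehand, using 2.5 linkers per IgG at pH 8.6 overnight in the cold, and then coat as before. This sulfur attachment should hold around half your input. Reports are mixed, so strip both versions with DTT and hot SDS, run them beside gel standards, and quote what you measure.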